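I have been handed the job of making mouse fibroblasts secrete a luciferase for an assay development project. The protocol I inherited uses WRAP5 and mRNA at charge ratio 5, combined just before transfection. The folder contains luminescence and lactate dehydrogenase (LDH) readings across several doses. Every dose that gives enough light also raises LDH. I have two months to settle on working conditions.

LDH escapes when membranes are damaged, here probably by excess free peptide. All my readings describe fresh particles, so further dose adjustments would overlook storage time, which can reduce injury while leaving useful expression. I will keep assembled particles at 4 °C for a month, saving unmixed peptide and frozen mRNA for a fresh control. Then I will test both at equal doses on one plate, alongside untreated and fully lysed wells. I will switch if LDH drops and luminescence stays sufficient. The limited evidence concerns HeLa cells, so I cannot assume fibroblasts will benefit.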